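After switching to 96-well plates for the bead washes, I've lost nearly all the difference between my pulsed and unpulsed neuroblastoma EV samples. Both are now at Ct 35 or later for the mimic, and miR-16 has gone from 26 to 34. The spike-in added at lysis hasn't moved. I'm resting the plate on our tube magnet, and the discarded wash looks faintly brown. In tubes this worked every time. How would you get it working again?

You are almost certainly losing the beads during the washes. The brown discard is the giveaway, and an eight-cycle shift in miR-16 with a steady spike-in means roughly 250-fold less material is reaching lysis. The mimic is now too close to the detection limit to show a difference.

In order of likelihood, I would fix these:

- The tube magnet is not collecting the beads in each well. Borrow or buy a 96-well magnet that matches your plate, ideally a side-pull design with round-bottom or PCR plates. Allow 2 to 3 minutes, or until the liquid is completely clear.
- The tips are disturbing the pellet. Keep the plate on the magnet, aspirate slowly from the opposite side and leave 5 to 10 µL behind until the last wash. Avoid vacuum aspiration or flicking.
- Beads are sticking to the wells or drying out. Use low-binding polypropylene, add 0.1% RNase-free BSA to the wash and refill promptly. Lyse directly in the well to avoid another transfer.

To confirm, put the discarded wash in a tube on your tube magnet. A brown pellet means it contains beads.

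Before committing more samples, split one pulsed and one unpulsed preparation between tubes and the plate with its new magnet, in triplicate, keeping the bead amount and wash number the same. Save the washes. You are back in business when plate miR-16 is within about a cycle of the tubes and the pulse difference returns. If the washes are bead-free but miR-16 stays late, check that the lysis buffer covers and fully resuspends the pellet. If the tubes also fail, look at the EV batch or capture beads.

Until the magnet arrives, wash in tubes and move to plates after lysis. I would repeat the affected runs, since normalising to miR-16 cannot rescue values this late. Include a few unpulsed wells across the first full plate to catch uneven recovery.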